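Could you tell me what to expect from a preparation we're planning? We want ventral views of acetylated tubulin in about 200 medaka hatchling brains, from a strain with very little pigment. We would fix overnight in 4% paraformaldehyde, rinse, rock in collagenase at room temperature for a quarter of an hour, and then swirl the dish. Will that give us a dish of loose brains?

Pigment is what most people would fret about in imaging these fish, but your strain has little of it.

I would look instead at the order of events, in which you stabilise a material and then ask an enzyme to break it down. When stabilising means bonding neighbouring proteins together, the enzyme probably has a harder job, and a digestion time that suits differently preserved material can't be assumed to carry over.

Your paraformaldehyde forms those bonds in the tissue surrounding the brain. I suspect that you'll get mostly unbroken heads, and be left with some seventeen hours of dissection if medaka take the five minutes each estimated for zebrafish.

In larval zebrafish, what works is fixation in 2% trichloroacetic acid (TCA), which precipitates proteins without cross-linking them. After a short collagenase treatment, gentle swirling breaks up the bodies and frees intact brains that stain well for acetylated tubulin or GFP, though some other antigens and bright-field detail suffer.

Medaka need their own trial before you fix all 200. Put a few dozen in 2% TCA in PBS with 1% Triton X-100 overnight at 4°C, and a few dozen in paraformaldehyde. Wash, then try 10, 15 and 20 minutes in 1 mg/mL collagenase in PBS. Wash again, swirl, and count intact brains per starting fish. Adopt TCA if it frees whole brains with unbroken tubulin-stained commissures.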